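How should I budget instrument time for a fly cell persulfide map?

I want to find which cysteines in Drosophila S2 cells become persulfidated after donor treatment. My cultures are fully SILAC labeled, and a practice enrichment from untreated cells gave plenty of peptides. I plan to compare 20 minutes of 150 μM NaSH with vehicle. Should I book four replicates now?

Best answer: First pilot that pulse against vehicle in your S2 cells, alongside a polysulfide positive control such as 200 μM Na₂S₄ for 30 minutes.

Brief NaSH or Na₂S exposure can leave almost no sites measurably increased, even where polysulfide or hours of GYY4137 raises most. Sulfide cannot directly modify reduced thiols, and your practice run shows that a long peptide list needs no induction.

Divide each treated/vehicle ratio by the median ratio of non-cysteine peptides in the unenriched input, because centering the eluate would erase a broad rise. If NaSH shifts the distribution, proceed. If only polysulfide does, your pulse gives no detectable induction. If neither does, troubleshoot reagents, enrichment and normalization. For mapping susceptible sites, make polysulfide the main treatment in your four label-swapped replicates.

This caution rests on HEK293 cells, and results vary between labs. Sulfide salts can clearly raise total persulfidation in other cells over 1 to 24 hours, and the reason for the difference is untested. Check any flat result by measuring total signal in identically treated cells.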